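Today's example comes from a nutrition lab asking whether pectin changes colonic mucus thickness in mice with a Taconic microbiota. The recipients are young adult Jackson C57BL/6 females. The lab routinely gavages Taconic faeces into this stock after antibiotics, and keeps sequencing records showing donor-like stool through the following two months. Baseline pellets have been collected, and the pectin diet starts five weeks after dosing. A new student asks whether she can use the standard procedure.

The standard procedure is gavage, and its weakness is that it is slow. The community takes about a week to assemble, so a diet begun on day three acts on something unfinished. On that schedule you would house each recipient with a donor and get there in about a day.

But look at her calendar. She has five weeks. The lag will be long over, and co-housing's advantage is mainly speed. Gavage can also fail in an untried direction, but this direction is established in her lab. So she should go ahead, and here is how.

First, she supplies drinking water containing 1 g/L ampicillin, 1 g/L neomycin and 0.5 g/L vancomycin for seven days, then plain water for a day.

Second, she gavages donor faecal suspension on two successive days. She keeps untreated mice from each colony, and some given only antibiotics, for comparison.

Third, she defines markers from the untreated baseline samples. For every variant, she adds the log2 donor-to-recipient fold change in abundance to the log2 ratio of prevalences. Above 4 means donor and below minus 4 means native, provided the adjusted differential-abundance P is under 0.05.

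Fourth, she does the lab's usual sequencing, with a sample in week four so that results arrive before feeding begins. She looks for donor marker counts close to the donors' own, few native markers, and unweighted UniFrac distances that place recipients near the concurrent Taconic controls. Total 16S copies cannot answer this, since they recover regardless.

Finally, she randomises cages to pectin or control diet at week five, handles them all alike and measures the mucus. Nothing in the lab's procedure needs changing.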